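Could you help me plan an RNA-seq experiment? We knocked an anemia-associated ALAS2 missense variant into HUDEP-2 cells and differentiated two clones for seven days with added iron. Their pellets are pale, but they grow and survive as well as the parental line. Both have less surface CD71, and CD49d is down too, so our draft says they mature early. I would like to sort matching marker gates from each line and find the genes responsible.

Hold the sort until you have looked at the cells. Heme-deficient, iron-loaded erythroblasts can lose both markers while remaining immature. CD49d is no independent witness, and a second clone can repeat the same bias.

First, have someone stage coded May-Grünwald-Giemsa cytospins, from proerythroblast to orthochromatic, using cell size and nuclear condensation because low heme distorts color. That count sets the direction of your claim.

Second, assess loading with Prussian blue and a labile iron probe, with and without your supplement.

Third, differentiate with 1 mM 5-aminolevulinic acid and restage. If heme and late forms increase while ring sideroblasts decrease, heme shortage was probably holding the cells back.

For sequencing, matching gates could collect different stages. Instead, harvest parental cells on several earlier days and include a sample that looks no more mature than your day 7 clones. Expression deficits that persist against it are unlikely to reflect delay alone.

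The evidence for this marker reversal is narrow, so claim impaired maturation only if your slides show it, and report any conflict with flow.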